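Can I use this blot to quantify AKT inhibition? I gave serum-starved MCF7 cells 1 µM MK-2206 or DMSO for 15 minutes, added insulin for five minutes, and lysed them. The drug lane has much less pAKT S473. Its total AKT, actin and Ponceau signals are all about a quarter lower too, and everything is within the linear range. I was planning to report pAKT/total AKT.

Yes, that ratio is appropriate. Total AKT becomes a doubtful denominator after many hours with an ATP-competitive inhibitor, which can reduce the amount of the protein. Your cells saw an allosteric inhibitor for just twenty minutes, and AKT is down in proportion to actin and Ponceau, which indicates a lighter load.

Divide pAKT by total AKT in each lane, then express the drug value relative to insulin plus DMSO. A decrease is the expected response to MK-2206. Repeat with independent cultures and matched protein amounts to estimate the variation.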